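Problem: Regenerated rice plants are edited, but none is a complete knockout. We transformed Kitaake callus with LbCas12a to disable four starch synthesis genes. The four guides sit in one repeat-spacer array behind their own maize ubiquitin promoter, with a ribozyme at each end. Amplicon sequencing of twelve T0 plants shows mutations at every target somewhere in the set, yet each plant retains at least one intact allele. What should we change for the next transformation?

Likely cause: Suspect the guide cassette. Although Cas12a processes its own arrays, a compact array with only terminal ribozymes can edit poorly in stable rice, even from its own strong promoter.

Remedy: Keep the spacers and rebuild each guide as a hammerhead-crRNA-HDV ribozyme unit. Join the four units in tandem by Golden Gate assembly behind maize ubiquitin, and leave the nuclease on a separate strong Pol II promoter. You need both features. Together they can make nearly every line biallelic at four sites, whereas the same units placed on the nuclease transcript give far fewer complete knockouts.

Verification: Score each site as wild type, monoallelic, biallelic or chimeric, and calculate the fraction f of lines biallelic everywhere. Regenerate at least ln(0.05)/ln(1-f) lines for a 95% chance of one complete knockout. If a single site lags, suspect its spacer before its position.

Limits: This advice rests on few guide sets in rice callus at 32 °C, and other labs report mixed results. Check it by comparing both constructs in at least 30 independent lines each.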